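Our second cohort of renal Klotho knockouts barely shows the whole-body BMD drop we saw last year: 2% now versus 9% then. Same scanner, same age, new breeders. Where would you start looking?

I'd start with the new breeders, since weaker deletion or misassigned genotypes would most easily shrink the effect. First plot both cohorts' absolute BMD by sex to see which group moved.

- If knockouts rose, re-genotype and measure kidney Klotho, serum phosphate and FGF23. Replace breeders whose offspring delete poorly.
- If controls fell, test ear DNA for the deleted allele, and retire breeders transmitting it.
- If both shifted, check strain background, chow phosphate and phantom records. Restore the original stock or diet, and reanalyze all scans identically with the head excluded.

Also test the genotype-by-cohort interaction, allowing for sex and weight, because small cohorts can give 9% and 2% by chance. If deletion and biochemistry match, use femoral microCT to settle it, as last year's estimate may have been high.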